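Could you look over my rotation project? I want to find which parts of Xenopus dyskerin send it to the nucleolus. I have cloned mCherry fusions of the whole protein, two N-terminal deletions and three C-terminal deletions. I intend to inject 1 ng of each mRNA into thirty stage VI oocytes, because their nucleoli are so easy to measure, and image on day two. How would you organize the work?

Move the mapping into embryos, and test the whole protein before any deletion. In an oocyte, your fusion has to get into nucleoli that are already complete. Even full-length dyskerin shows no detectable accumulation there, which leaves your deletions nothing to lose. The likely reason is slow replacement of the dyskerin already bound. In embryos, which keep making new complexes, it does accumulate.

1. Inject 100–500 pg at the one- or two-cell stage, titrating to the lowest clearly visible dose. Use GFP-fibrillarin as your positive control.
2. Image the next day, after gastrulation. In unwashed nuclei, calculate (nucleolus − background)/(nucleoplasm − background).
3. Once full-length protein is clearly above one, run the deletions. Check that they spare partner-binding sites, and mutate those sites separately.
4. Add an anti-GFP nanobody to any mutant that loses enrichment. If GFP-fibrillarin recruits it, it can still enter the compartment.

The oocyte failure rests on limited, qualitative evidence. You can check it cheaply by injecting a few oocytes with full-length dyskerin and the control.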